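A microbiome researcher would naturally assume that finding most of a pathway's genes means finding the pathway. But in stool from people with short bowel syndrome, several bile acid conversion genes appear even when the products are nearly absent. Other bacteria probably contribute similar genes.

An immunologist might likewise trust OX40-Cre, a genetic switch in mice, to delete genes only in certain T cells. It also operates in the skin's outer layer, so T cells can take the blame for disease that begins there. In both fields, a supposedly exclusive signature proves less exclusive in another setting.

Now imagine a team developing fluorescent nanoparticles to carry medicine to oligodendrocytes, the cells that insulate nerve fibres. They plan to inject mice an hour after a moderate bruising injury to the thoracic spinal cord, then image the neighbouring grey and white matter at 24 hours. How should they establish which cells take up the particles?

The tempting answer is the standard oligodendrocyte antibody, CC1. Yet that stakes everything on one badge of identity in abnormal surroundings, where others may wear it too. As with the stool genes, the positives could be too numerous. As with the skin, one population's behaviour could be credited to another. Particles swallowed by neurons would then count as successful deliveries.

Grey matter neurons near this kind of injury can indeed become CC1-positive within 24 hours, though the evidence is limited and the reason unknown. CC1 still works in injured white matter and in grey matter after sham surgery, so neither gives warning. The team should score grey and white matter separately, add the neuronal stain NeuN, and claim delivery to a grey matter oligodendrocyte only when the cell shows both CC1 and a second lineage marker, SOX10, in its nucleus.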